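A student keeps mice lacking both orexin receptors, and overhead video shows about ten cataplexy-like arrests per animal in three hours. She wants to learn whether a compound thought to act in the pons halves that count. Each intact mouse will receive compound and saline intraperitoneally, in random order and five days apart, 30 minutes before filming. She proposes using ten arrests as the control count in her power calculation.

Question 1: When would an untreated count be a poor guide to the control count?

Answer: It misleads when mice carry pontine cannulas and receive an infusion shortly before recording. That procedure can remove roughly 95% of arrests even with vehicle alone, leaving almost nothing to suppress. The estimate rests on limited evidence and needs a local pilot.

Question 2: Should this student discount her figure?

Answer: No, because her mice have no implants and are dosed intraperitoneally. Saline given by that route leaves arrests near baseline. The compound's presumed site of action has no bearing on the saline sessions, so ten is a reasonable expectation.

Question 3: How should she size the experiment?

Answer: She can use the usual crossover approximation for 80% power at a two-sided 5% level, n = 7.85 × [1/m + 1/(Rm)] / (ln R)². With control count m = 10 and rate ratio R = 0.5, it gives about five mice. Extra variability between sessions raises that number, so she should confirm it by negative binomial simulation from her recordings and then proceed as planned.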